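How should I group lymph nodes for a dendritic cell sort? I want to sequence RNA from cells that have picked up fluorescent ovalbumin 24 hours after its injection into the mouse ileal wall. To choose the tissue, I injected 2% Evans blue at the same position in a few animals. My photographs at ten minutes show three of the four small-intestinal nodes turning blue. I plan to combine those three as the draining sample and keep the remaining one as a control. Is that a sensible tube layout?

Redo the map before choosing tubes. At 2%, Evans blue spreads along the intestine and through lymphatics and nodes, so three blue nodes need not all serve your site. The ileum normally drains to the fourth, most distal small-intestinal node. Your pool would probably bury its labeled cells among cells from uninvolved nodes.

The main fix is to map with black Chinese calligraphy ink, for which AMI is a working brand. It remains at the injection site while marking the node in seconds. Chicago blue at 2% shares your present problem. Do not grab India ink or graphite either, since both make a local deposit with no visible drainage.

1. Validate the bottle in the ileum, undiluted, as there is no established optimum. The deposit should remain tight while a lymphatic and node turn dark within a minute. This check matters because the advice comes from qualitative observations of single brands.
2. For mapping, arrange the anesthetized mouse's mesentery so that the nodes are visible, and begin recording.
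3. At your intended antigen site, advance a 29G needle horizontally with its bevel upward and inject 10 µl. Look for a little subserosal pocket, which tells you the dose is outside the lumen.
4. Trace the vessel to its node and photograph it at sixty seconds. If the pockets are good but nothing moves, get different ink before doubting the anatomy.
5. Compare with the usual pattern. The duodenum feeds node one, the upper jejunum one and two, the lower jejunum three and four, and the ileum four. The separate large node nearest the caecum serves the caecum and ascending colon.
6. Give fluorescent ovalbumin at that site to separate mice and analyze every node individually by flow cytometry at 24 hours. Labeled dendritic cells should be restricted to the mapped node.

Then sort from that node alone, using a confirmed negative node as the control. Combining the whole chain can cut the labeled fraction to roughly a quarter.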